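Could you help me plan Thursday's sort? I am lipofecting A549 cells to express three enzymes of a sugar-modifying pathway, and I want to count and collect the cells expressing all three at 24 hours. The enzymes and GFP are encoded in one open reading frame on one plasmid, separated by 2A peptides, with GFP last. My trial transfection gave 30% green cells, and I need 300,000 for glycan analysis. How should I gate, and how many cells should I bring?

Gating on GFP is appropriate here. One marker becomes misleading when genes are split across several plasmids, because a cell can take up plenty of each and still express only some. In that setting, perhaps half of expressing cells show all of three plasmids, and each needs its own reporter. Your enzymes and GFP come from the same reading frame, with GFP translated last, so green fluorescence reports on the whole set. You need no additional colors or co-expression correction.

Exclude debris, doublets and dead cells, and set the GFP threshold using mock-transfected cells. Bring single-color controls if your viability dye overlaps with GFP. Report the green share of live singlets as the fraction expressing the construct, and collect that population.

At 30% positive, one million live singlets contain your 300,000 cells. Bring two to three million to allow for handling and sorting losses, and rerun a small sample afterward to check purity. If the construct is new, confirm by western blot that the enzymes separate properly, as you would for any 2A design.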